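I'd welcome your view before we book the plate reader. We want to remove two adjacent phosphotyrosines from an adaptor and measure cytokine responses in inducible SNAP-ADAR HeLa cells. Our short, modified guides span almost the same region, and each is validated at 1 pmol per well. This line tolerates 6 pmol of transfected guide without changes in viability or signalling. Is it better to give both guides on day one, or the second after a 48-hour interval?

Most people would ask about toxicity from doubling the oligonucleotide, but 2 pmol is well inside your line's tolerance. Your choice really turns on whether two jobs at one location need separate shifts.

They may, if the first worker remains in the way. A catalyst that finishes and detaches, though, frees the location while its product stays. It can be extremely long-lived and still spend very little time on any one substrate.

Your enzyme-linked guides are probably catalysts of that sort. Brief binding hasn't been observed directly, but it is the likeliest reason that overlapping guides can work together. A 48-hour interval would guard against an obstruction that you may not have. It would also give the second edit less time to reach the protein pool, so you might see residual signalling and wrongly decide that these tyrosines are dispensable.

Give both on day one, because a shared binding region does not by itself call for staggering. Induce the editor 24 hours earlier and maintain induction. Mix 1 pmol of each guide, repeat that mixture at 48 hours, and stimulate at around 72. This timing comes from single guides, so adapt it to your adaptor's turnover. Include wells in which each guide has a non-overlapping, enzyme-recruiting companion at the same dose. Introduce an interval only if those wells edit clearly better than the neighbouring pair.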